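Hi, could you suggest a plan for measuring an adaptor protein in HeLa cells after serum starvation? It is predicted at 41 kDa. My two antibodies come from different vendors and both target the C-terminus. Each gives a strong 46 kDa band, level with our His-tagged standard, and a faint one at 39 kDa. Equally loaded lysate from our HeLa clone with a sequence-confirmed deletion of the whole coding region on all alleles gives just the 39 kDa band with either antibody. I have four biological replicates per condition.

Go ahead and quantify the 46 kDa band. A strong band can mislead when its identity rests on antibodies with overlapping immunogens and a tagged standard, since the antibodies may share an off-target and the tag may slow migration. Your band, however, disappears in a verified knockout of the same cells with the same antibodies, so further identification controls are unnecessary.

Pick either antibody, load within its linear range, normalize to total protein, and compare starved with fed cells across your replicates. Leave out the 39 kDa band as probably nonspecific.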